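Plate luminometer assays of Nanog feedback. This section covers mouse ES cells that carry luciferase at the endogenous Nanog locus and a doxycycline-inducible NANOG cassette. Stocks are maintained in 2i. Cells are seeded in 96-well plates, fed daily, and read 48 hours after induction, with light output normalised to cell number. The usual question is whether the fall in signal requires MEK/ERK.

1. Make serum/LIF with 1 µM PD0325901 alone your main test. The CHIR99021 in 2i allows phosphorylated ERK (pERK) to recover from about 8 hours after feeding, even in uninduced wells, so repression in stock medium cannot establish independence.

2. Include serum/LIF with vehicle, 3 µM CHIR99021, and both drugs to separate their effects. Allow two passages for adaptation.

3. Blot sister cultures for pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after each feed. Laboratories report differing results, so your line needs its own check.

4. Pair induced and uninduced wells in every medium, because baselines shift. Calculate 1 − (induced/uninduced) from background-subtracted, normalised signals in at least three biological replicates.

5. Verify NANOG induction, since weak induction also removes repression.

6. Score dependence when repression is lost with PD0325901 alone but retained where pERK recovers. Confirm with 2 µM SU5402 without CHIR99021, which blocks the pathway at the FGF receptor. Score independence only if repression survives continuously verified suppression.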